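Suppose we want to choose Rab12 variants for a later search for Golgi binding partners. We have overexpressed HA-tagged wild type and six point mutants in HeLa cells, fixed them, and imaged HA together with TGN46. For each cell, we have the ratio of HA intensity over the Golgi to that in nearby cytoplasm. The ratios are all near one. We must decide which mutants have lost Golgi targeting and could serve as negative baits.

Start with what a pixel collects. After background subtraction, a Golgi pixel contains membrane signal M plus soluble signal C, while a neighboring pixel contains roughly C. The ratio is therefore about (M + C)/C, or 1 + M/C.

Overexpression makes C large, driving this ratio toward one whether or not a variant binds the Golgi. Our measurements thus cannot identify negative baits. Changing the gain scales both terms, and tagging the opposite end leaves C large.

We need to reduce C while retaining M. Fixation crosslinks both, so removal must precede fixation. We also need an exit through the plasma membrane that spares the Golgi. Dilute digitonin provides one because it favors cholesterol-rich membranes. The procedure follows from these requirements.

1. Prepare cold 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, along with a fivefold concentrate.
2. About a day after transfection, rinse the living cells gently, twice, with 1× buffer.
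3. Open them with 40 µg/mL digitonin in 1× buffer for 5 minutes on ice.
4. Remove C with a 1× rinse, a 5-minute incubation in 5× and another 1× rinse.
5. Preserve M with 4% paraformaldehyde for 15 minutes, then rinse with PBS.
6. Block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, and label HA and TGN46.

The evidence is qualitative and laboratories disagree on how well this works, so test the assumptions on wild type, alongside unextracted and untransfected cells. If soluble GFP remains cytoplasmic, C persists, so extract longer or with more digitonin. If organelles distort or cells detach, ease off. If M disappears too, try 1× buffer throughout.

Mutants that express well but lack the Golgi signal retained by wild type become candidate negatives. Having discarded C, we cannot calculate the live-cell bound fraction or rule out other locations.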